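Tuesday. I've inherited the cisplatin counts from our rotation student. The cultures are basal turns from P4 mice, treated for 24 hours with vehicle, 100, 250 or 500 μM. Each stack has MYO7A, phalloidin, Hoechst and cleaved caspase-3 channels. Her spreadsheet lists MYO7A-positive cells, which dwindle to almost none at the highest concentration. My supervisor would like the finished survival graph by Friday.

Before plotting, I need to know whether an uncounted cell is an absent cell. At 500 μM it may well not be. That much cisplatin can drain the MYO7A signal from hair cells that are still whole, probably because they stop making protein. Her lowest bar could belong near the top.

So I'll rescore everything, starting in the actin channel. A bundle or cuticular plate with a sound nucleus beneath it earns a count, however dark the cell body. Vacant slots are losses, and broken nuclei or caspase labeling go in a column for dying cells. I'll need orthogonal views to avoid blaming hair cells for apoptosis in the supporting layer.

The graph will show cells per 100 μm, with MYO7A brightness in its own panel. My vehicle numbers should match hers. I expect real loss to deepen through roughly 250 μM and mostly vanish at 500 μM, though that wouldn't make the dose harmless.

I'll also request fresh cultures with a 24-hour washout. Near-normal staining with steady structural counts would support my reading.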